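A hasty reader, seeing that two lactoferrin products bind similar amounts of iron, would call them equally good at starving yeast. In fact, dairy-grade preparations of this milk protein can far outperform pure ones, probably because they include potent broken pieces of the protein.

Plasma-derived clotting factor X also holds more than its label says. A trace of activated enzyme upsets binding measurements on certain adenovirus vectors, possibly by damaging them, and looks like a difference between vectors. Both results depend on what production happened to leave in the bottle.

**Exercise**

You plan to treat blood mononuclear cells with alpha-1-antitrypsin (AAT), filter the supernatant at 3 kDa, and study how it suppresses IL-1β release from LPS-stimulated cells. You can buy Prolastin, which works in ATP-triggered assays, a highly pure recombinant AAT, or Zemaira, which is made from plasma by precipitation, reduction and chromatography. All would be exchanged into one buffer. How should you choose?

**Solution**

Three production routes lead to one ingredient name. Wherever that happens, qualities outside the specification are free to differ, and the advertised ones may predict nothing. Purity here is as poor a guide as iron binding was, and choosing by it could make a real phenomenon seem absent. Factor X can be rescued by inactivating a contaminant, but the suspect here is part of AAT itself, so the remedy is to select the right form.

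Filtrate activity tracks the free thiol of Cys232, which is probably responsible. Zemaira's reducing step leaves it abundant, and thiol-rich AAT lowers release by roughly 25–60%. Expect little or nothing from thiol-poor Prolastin or recombinant material. Disregard the ATP result, since that stimulus reverses the order.

Start with Zemaira, but measure every lot by fluorimetric thiol assay after buffer exchange, expressing the result per protein molecule. Pilot the richest at 4 mg/ml for 30 minutes without serum, then give fresh cells the filtrate and 1 µg/ml LPS for six hours. Include untreated-cell, oxidized-AAT and cell-free AAT filtrates, all of which should be inactive.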